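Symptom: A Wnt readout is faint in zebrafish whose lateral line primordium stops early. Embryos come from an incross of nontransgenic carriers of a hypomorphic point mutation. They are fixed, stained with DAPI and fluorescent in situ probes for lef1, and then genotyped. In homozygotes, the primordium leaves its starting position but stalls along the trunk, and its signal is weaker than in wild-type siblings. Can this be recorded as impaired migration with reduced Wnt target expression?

The fluorescence comes from probes added after fixation to fish that carry no transgene. The readout therefore could not have changed how far the primordium traveled.

Concern would be justified if a signaling reporter had been bred into the hypomorph. Such an insertion can be tolerated by wild-type fish yet deepen a partial defect, so mutants must then be compared with and without it. These embryos need no such comparison, and the ordinary sibling analysis applies.

1. Match stages using features other than primordium position, since that position is the outcome.

2. Process siblings together, keep imaging settings constant, and use a no-probe sample to assess background.

3. Measure migration distance and lef1 signal per cell in the leading region, blind to genotype. This keeps a smaller primordium from being mistaken for weaker expression.

4. Compare mutants with their siblings across independent clutches.

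If both differences persist, record impaired migration with reduced Wnt target expression. Whether the reduction causes the stall is a separate experimental question.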